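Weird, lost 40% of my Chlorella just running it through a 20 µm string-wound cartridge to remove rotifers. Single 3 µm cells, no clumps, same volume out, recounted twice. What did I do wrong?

Probably just the choice of filter. A string-wound cartridge is a depth filter, and its 20 µm rating describes what it stops, with no promise that smaller cells pass. The thick yarn bed catches plenty of 3 µm cells by adhesion and in its finer gaps, so a 40% loss is plausible. If the cartridge or housing started full of rinse water, dilution could also contribute, which you can check by comparing that volume with your batch.

A pleated 20 µm cartridge may be little better, since it is usually fibrous too, and a coarser one risks passing small rotifers and eggs. For the next batch, I'd use a screen:

1. Pour the culture gently through a wetted 20 µm nylon monofilament mesh, with a 50 to 100 µm screen above it if rotifers are plentiful. Chlorella should pass almost completely.
2. Rinse the mesh with a little sterile medium, and don't rub or pressurise it, as that pushes rotifers through.
3. Count cells before and after on a 100 ml trial, then scale up. For large volumes, use a monofilament mesh bag.
4. Check for rotifers after two or three days and screen again if necessary, since a few survivors will repopulate the culture. If they keep returning, try 10 µm mesh or restart from clean stock.

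I'd write off the trapped cells, because backflushing would return the rotifers too. The remaining 60% needs less than one doubling to catch up.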